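What happens when a control has a head start? Immune cells in a collagen droplet can drift outward even when equal attractant is added inside and outside, possibly because collagen binds some and leaves a gradient. Subtract that drift, and migration toward a deliberate gradient is understated.

In differentiated airway cultures, repair inhibitors used to reveal DNA damage can themselves raise it, leaving less room to detect a test chemical. The reason for this tissue's sensitivity is unknown. In each case, the baseline has moved in the direction of the expected result.

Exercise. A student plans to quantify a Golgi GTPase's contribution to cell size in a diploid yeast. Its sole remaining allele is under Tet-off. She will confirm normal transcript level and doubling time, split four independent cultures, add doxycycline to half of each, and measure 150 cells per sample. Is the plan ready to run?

Solution. Every sample has undergone the same major manipulation, so any effect of that manipulation is invisible. Here it is strain construction, which corresponds to adding the uniform attractant or the inhibitors. If untreated cells are already swollen, she will record only the extra swelling and underestimate the gene's role. Unlike an inhibitor, the construction cannot simply be diluted.

The plan needs two more strains, because a Tet-off strain can pass both her checks and still have partly lost the gene's function. She should size the wild-type parent and a native-promoter add-back alongside it, with and without drug. With wild-type, untreated and repressed volumes called W, U and R, she should examine U/W first and see whether the add-back corrects any departure from 1. She should then report R/U and the total effect, R/W, adjusting R if doxycycline affects the parent.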